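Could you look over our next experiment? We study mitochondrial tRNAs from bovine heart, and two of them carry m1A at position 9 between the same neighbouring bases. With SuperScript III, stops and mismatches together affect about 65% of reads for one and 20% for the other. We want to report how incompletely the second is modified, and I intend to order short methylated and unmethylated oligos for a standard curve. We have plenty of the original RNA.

The chance that m1A leaves a trace in cDNA varies between sites, and shared neighbours do not make it equal. Your second tRNA could be fully methylated but usually copied correctly. Short oligos may give an excellent straight line whose slope does not apply to either tRNA, so I would spend the money on LC-MS.

First, compute s = a + (1 − a)m from the arrest rate a and mismatch fraction m, and correct for background. If stopped and extended cDNAs are recovered equally, occupancy lies between s and 100%.

Next, purify each tRNA from the sequenced preparation. If it contains another m1A, isolate a fragment carrying only position 9. Digest to nucleosides and quantify with an isotope-labelled internal standard, which also confirms the modification's identity. Occupancy is m1A/A multiplied by the adenosines per molecule, with roughly 10% error. Base your claim on that.

Finally, divide s by occupancy to check each site's detectability under your protocol. The evidence for unequal detection is slim and comes from rRNA, so it cannot predict the gap in your tRNAs.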